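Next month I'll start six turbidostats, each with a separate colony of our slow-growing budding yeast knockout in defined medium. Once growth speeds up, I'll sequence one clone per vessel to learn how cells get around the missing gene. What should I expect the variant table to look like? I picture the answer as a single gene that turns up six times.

Ranking genes by hits against the parent is standard, but it also rewards adaptation to the vessel. My top gene might be unrelated to the knockout, with suppressors scattered below. In soft agar, Listeria monocytogenes EGD-e acquires fliM mutations with or without its rsbX deletion, while the probable suppressors span the SigB pathway. To check my system, I'll sequence clones from matching wild-type turbidostats, group changes by pathway, and keep shared genes at lower priority. Then I'll rebuild alleles singly and jointly in the original knockout, measuring growth before new variants emerge.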